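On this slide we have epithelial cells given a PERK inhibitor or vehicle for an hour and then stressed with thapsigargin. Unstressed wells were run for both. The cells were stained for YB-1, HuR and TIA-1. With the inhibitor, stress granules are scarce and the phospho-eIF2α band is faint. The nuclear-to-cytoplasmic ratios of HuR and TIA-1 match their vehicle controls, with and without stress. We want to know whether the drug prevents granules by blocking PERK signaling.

A hasty verdict would throw out a sound result just because it involves pretreatment with a kinase inhibitor. There are times to worry. Give cells 5 μM C16 for an hour before arsenite, and they can lose nearly all their granules while eIF2α phosphorylation stays high. That loss comes with a movement of HuR and TIA-1 from nucleus to cytoplasm, which you also get with actinomycin D. When those proteins move, the name on the bottle cannot tell you why the granules went away.

But look at our ratios. They match vehicle, both at rest and under stress. This drug has not moved those proteins, so we can carry on with the usual signaling analysis.

First, put a number on the images. Find the granules in the endogenous YB-1 channel, using the same rule for every well. In each cell, take their total area and multiply it by how much their mean intensity exceeds that of the nearby cytoplasm. A cell with none scores zero.

Second, put a number on the blot. Divide phosphorylated eIF2α by total eIF2α, and confirm that thapsigargin raises this value and that the inhibitor blunts the rise.

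Third, inspect the unstressed wells and the cell counts, as you would with any compound. You want to be comparing healthy, attached populations.

Fourth, average within each independent experiment, and compare inhibitor with vehicle across those experiments. Report the size of the difference and its uncertainty.

Now draw the conclusion. Thapsigargin stresses the endoplasmic reticulum, PERK phosphorylates eIF2α, initiation slows, and mRNA leaves polysomes to gather in granules. Block PERK and you expect the phosphorylation and the granules to fall together, which is what we have. You should write that the data support suppression through reduced PERK signaling. Nothing here calls for enucleating cells or searching for a dose that spares HuR.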